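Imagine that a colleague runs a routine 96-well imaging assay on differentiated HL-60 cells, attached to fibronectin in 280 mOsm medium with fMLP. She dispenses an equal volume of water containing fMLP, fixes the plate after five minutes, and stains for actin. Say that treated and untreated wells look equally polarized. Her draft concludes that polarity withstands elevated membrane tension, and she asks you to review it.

The draft credits the cells with resisting a tension increase that nobody has demonstrated. Her wells reach 140 mOsm, where these cells retain polarity and tether force is not detectably raised. Taking them to 70 mOsm does raise force, and polarity is lost.

Outcomes are not uniform across labs, so she needs her own measurements. She should pull tethers from matched cells before adding one or three volumes of water, repeat promptly and at five minutes, and include an isotonic addition. She should then rerun the plate at a dose that demonstrably increases force.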